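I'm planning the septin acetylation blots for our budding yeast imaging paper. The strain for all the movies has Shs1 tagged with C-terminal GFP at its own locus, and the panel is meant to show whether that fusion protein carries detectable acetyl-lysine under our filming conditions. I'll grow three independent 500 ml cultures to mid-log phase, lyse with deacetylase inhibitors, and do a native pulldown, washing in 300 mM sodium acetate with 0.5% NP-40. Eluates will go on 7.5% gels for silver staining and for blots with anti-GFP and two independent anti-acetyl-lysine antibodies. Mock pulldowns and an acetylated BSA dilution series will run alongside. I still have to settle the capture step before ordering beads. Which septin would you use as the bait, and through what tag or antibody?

Yeast septin rods share a core of Cdc10, Cdc3 and Cdc12, but their end positions can be filled by either Cdc11 or Shs1. Your salt washes should favor separate rods over filaments, so a Cdc11 bait could leave much of the Shs1 behind. A core bait would recover both kinds, but would spend bead capacity on rods without Shs1 and miss any unassembled fusion. Since your claim concerns the fusion itself, capturing it directly gives you the most relevant material.

I see little risk that capture through GFP would select against acetylated molecules. An antibody against Shs1 might be sensitive to modifications in its epitope, whereas a GFP binder should be indifferent to those on the septin. The tag also follows a long, flexible tail, so I expect it to be accessible within rods. If that tail is clipped during lysis, you will collect some free GFP, but it will run far below the intact fusion.

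The other septins will come along in a native pulldown and could carry acetyl-lysine of their own. However, they are roughly 37 to 60 kDa, against about 90 kDa for Shs1-GFP, and your 7.5% gels should separate them comfortably. The anti-GFP blot will locate the fusion, while the silver stain and mocks will help reveal contaminants nearby. The acetate in the washes should not create a signal, because it needs activation before it can modify lysines, and the necessary enzymes and cofactors are being washed away. Loss of signal is addressed by your inhibitors, and the two antibodies and BSA series give reasonable meaning to "detectable" if the result is negative.

I would use Shs1-GFP itself as the bait, from the same strain you film, and capture it on anti-GFP nanobody beads. They bind tightly enough for your washes, release the protein in hot SDS sample buffer, and shed no antibody heavy chains onto the blot. I am confident this is the right capture step, so go ahead and order them.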